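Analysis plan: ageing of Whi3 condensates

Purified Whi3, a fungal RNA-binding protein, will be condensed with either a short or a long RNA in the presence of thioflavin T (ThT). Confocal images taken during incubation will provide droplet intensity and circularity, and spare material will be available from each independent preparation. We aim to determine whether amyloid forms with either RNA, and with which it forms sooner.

The primary outcome will be the half-time of whole-sample ThT fluorescence, recorded from mixing. Intensity and circularity will be descriptive, because purified TIA-1 with single-stranded DNA produces amyloid without any evident change in its droplets. It is not established whether Whi3 or RNA condensates share that behaviour, so we will check our images against the bulk curves.

Each RNA will have its own blank with dye. A variant that condenses but forms no fibrils will be included if one is available. Only traces that clearly exceed the controls and reach a plateau will receive a time to half-maximum, summarised across preparations. Biphasic traces will receive one per phase. These values will not be read as the time at which half the protein has converted.

Starting and final samples will be compared by negative-stain electron microscopy, and any conflict with fluorescence will be referred to a further assay. Confocal settings will stay fixed and below saturation.

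A condition will be classed as forming amyloid when bulk fluorescence rises and new fibrils are seen, however its droplets look.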